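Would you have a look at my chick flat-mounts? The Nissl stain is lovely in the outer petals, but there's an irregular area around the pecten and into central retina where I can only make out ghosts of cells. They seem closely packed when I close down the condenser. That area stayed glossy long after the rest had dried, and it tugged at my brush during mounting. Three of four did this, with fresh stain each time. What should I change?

Change the dissection, because that glossy, tacky patch is almost certainly vitreous left on the retina. It clings around the pecten and dries into a barrier to the stain. The packed ghosts suggest the cells are present and simply unstained.

With the eyecup submerged in PBS, use side lighting against a dark background to see the gel. Lift it from the periphery inward, then cut it free along with the pecten using spring scissors, as pulling there tears the retina. After flattening ganglion side up, wick off the remainder with filter paper points and a soft brush. It's ready when the brush no longer drags, and it should dry evenly matt. Any lingering shine is your warning before staining.

If the gel won't release, remove as much as possible before fixing the next eye, or try hyaluronidase at roughly 0.5 mg/ml for 20 to 30 minutes at 37°C on a spare. Should a clean, matt centre still stain weakly, defat through alcohols and xylene, rehydrate and stain a little longer, since central retina is thicker.

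For the three you have, it's worth removing one coverslip in xylene, rehydrating, teasing off the swollen film and restaining. Don't count the pale areas as they stand, because they include your highest densities.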